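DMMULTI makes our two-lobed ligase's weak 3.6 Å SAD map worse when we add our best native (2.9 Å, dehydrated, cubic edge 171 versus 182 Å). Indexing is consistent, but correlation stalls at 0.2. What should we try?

My best bet is that dehydration moved the lobes, so a single mask and operator are averaging unrelated density. A 6% shorter edge means 17% less volume, ample for hinge closure and repacking.

Average first with a set whose cell is closer to 182 Å, if you have one, even at 4 Å. A difference of 1 to 2% can add phase information with less risk of lobe motion, though an isomorphous set adds little. Judge it by I/σ and Rpim, since Rmerge rises with multiplicity. Mask the density-modified SAD map, refine from a near-identity operator, and look for better connectivity.

Then cut out each lobe's density (from the density-modified map if you lack a close partner) and search with the pieces separately against the 2.9 Å native in Phaser. Predicted lobes docked into the map can serve instead. Give DMMULTI one mask and operator per lobe, leaving out the hinge and any overlaps. Start near 5 to 6 Å, refine the operators, and extend slowly to 2.9 Å. Set each crystal's solvent content separately, since 60% in the large cell becomes about 52% in the small one.

Watch the correlation for each lobe, hoping for a climb past 0.5. If only one improves, the other is misplaced, bent or disordered. If neither does, check the operators' direction and origin, remembering that even an unmoved packing needs a new translation in the smaller cell. Then confirm the SAD hand and that dehydration hasn't changed the space group.

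If the lobes won't place, improve the starting phases by merging more SAD crystals or running MR-SAD with a docked lobe. Failing that, dehydrate the anomalous crystals by the same protocol and phase that form directly.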